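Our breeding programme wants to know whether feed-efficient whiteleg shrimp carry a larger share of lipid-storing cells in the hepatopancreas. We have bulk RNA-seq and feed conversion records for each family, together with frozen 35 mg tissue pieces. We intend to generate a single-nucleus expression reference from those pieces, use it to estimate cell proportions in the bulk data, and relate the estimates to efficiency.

Isolate the reference nuclei without detergent, since every later estimate depends on their condition. This organ releases nuclei when thawed in buffer, and conventional Tween-20 extraction can then break them down. Lost nuclei and leaked RNA would blur the cell-type signatures, which deconvolution cannot restore.

1. Let each frozen piece thaw in 1 mL of chilled salt-Tris with 0.01% BSA. Give it one minute with scissors and one minute of pipetting, split equally between a P1000 and a P200.
2. Immediately clear debris with a 40 µm strainer followed by a 20 µm strainer. Rinse, dilute in detergent-free wash containing 40 U/mL RNase inhibitor, and collect at 500 g for five minutes at 4°C. Resuspend in 700 µL.
3. Verify on expendable tissue that stained nuclei are separate and intact before committing the reference samples, as this procedure rests on qualitative evidence.
4. Sequence the nuclei, assess ambient RNA, annotate cell types and derive their signatures.
5. Estimate proportions in the bulk samples and regress family feed conversion on the lipid-storing fraction, accounting for tank. Treat the fractions as relative estimates, because nuclear and whole-tissue RNA differ.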